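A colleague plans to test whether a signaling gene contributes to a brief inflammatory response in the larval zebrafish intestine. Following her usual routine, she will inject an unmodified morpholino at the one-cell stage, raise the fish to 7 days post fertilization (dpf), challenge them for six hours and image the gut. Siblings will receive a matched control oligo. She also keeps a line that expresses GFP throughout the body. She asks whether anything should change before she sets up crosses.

The delivery should change. Egg injection suits early embryos, but the oligo is wearing off after about 5 dpf, so she could be challenging a gut that has recovered its protein. She can instead add the same morpholino to the water at 6 dpf. Although these oligos cross membranes poorly, enough reaches its target in the larval intestine to give partial knockdown with no carrier.

1. Raise uninjected siblings to 6 dpf and divide them into two groups.
2. Immerse one in 20 µM targeting oligo and the other in 20 µM matched control for 24 hours. Allow longer for a stable protein, since the existing pool must decay.
3. Keep each oligo in the water throughout the challenge.
4. Image both groups. For effects within the cells that take up oligo, look first at the specialized mid-intestinal segment, without assuming that the remaining gut is either affected or spared.

Her GFP line provides a delivery check. She should soak siblings from 6 dpf for 48 hours in 20 µM anti-GFP or control morpholino and compare intestinal fluorescence blind. Both oligos must be untagged, because fluorescein overlaps with GFP. A dimmer gut in the anti-GFP group shows that active oligo is entering.

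Is this sure to work? She can rely on soaking to get active oligo into the gut at this age. It partially dims intestinal GFP, and oligos against ASC or IL-1β given this way prevent myeloid cells from accumulating after a high-cholesterol meal. For her own gene and challenge, it is a reasonable thing to try, and partial loss may be too little to alter the response. A negative result would therefore leave the gene in play, and complete loss would call for a null mutant.

She should drop the injections and run the soak with the GFP check beside it.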